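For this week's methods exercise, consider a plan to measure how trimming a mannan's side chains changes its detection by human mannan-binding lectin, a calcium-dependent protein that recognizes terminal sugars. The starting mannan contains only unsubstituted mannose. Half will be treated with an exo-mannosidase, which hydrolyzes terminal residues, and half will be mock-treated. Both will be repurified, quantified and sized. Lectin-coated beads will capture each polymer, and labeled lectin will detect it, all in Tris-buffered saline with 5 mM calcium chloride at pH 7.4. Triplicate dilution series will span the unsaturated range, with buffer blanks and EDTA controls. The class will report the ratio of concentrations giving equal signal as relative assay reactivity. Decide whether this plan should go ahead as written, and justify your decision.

Let's start in the digestion tube and see what reaches the beads. The exo-mannosidase removes terminal residues, leaving shorter branches and free mannose. Each cut usually exposes another mannose, so trimming need not reduce the number of ends until whole branches disappear. That makes the size of the effect hard to predict, but the plan doesn't assume one. And since the polymer contains only unsubstituted mannose, there are no phosphates or other sugars to become enriched and complicate things.

My first worry would be the released mannose, which could compete for the lectin. Leftover enzyme could also keep digesting or, if glycosylated, bind the lectin itself. But both preparations are repurified, which is the step that deals with these passengers. They are then quantified, so lost material won't masquerade as weaker recognition, and sized, so we'll know how much smaller the polymer has become.

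Now the mannan meets the beads. Binding needs calcium, and 5 mM in Tris at pH 7.4 supplies it without the precipitation we might get in phosphate. The captured polymer must then offer spare ends to the labeled lectin. Here I hesitate, because a heavily trimmed molecule might be captured yet have too few sites left for detection. That would undermine a claim about binding affinity or the amount of mannan present. But the class is reporting relative assay reactivity, and losing the ability to bridge two lectins is a legitimate part of that.

Could the signal come from something else? Buffer blanks reveal labeled lectin sticking to the coated beads, and EDTA reveals calcium-independent binding. Saturation could hide a difference, but the dilutions span the unsaturated range. Those same series will show whether one ratio holds across signal levels, or whether trimming has reduced detection so far that only a bound can be given, so nothing extra is needed there.

I'm fairly confident, then, that the comparison measures what it claims to, with the mock treatment accounting for handling. I'd let the class go ahead as written.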